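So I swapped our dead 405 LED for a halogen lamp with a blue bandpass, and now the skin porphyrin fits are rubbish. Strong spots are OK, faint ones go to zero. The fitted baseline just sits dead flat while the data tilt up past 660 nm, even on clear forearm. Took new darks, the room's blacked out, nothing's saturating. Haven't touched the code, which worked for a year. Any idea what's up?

Most likely, far-red light from the halogen is leaking through your bandpass and reflecting off the skin. A halogen emits far more red and infrared than violet, and many blue filters block poorly out there, which never mattered with the LED. Darks won't remove it. Your code probably only lets the baseline fall, as autofluorescence does, so flat is the closest it can get to the tilt. It then settles too high around 635 nm and the fit pushes faint porphyrin amplitudes to zero, while strong peaks survive. Look for that constraint and let the slope take either sign, since the balance of leakage and autofluorescence varies from spot to spot.

To check, measure something white and non-fluorescent, such as clean PTFE (avoid paper, which fluoresces). The same rise past 660 nm points to a leak. Then add a red longpass filter on the lamp side, keeping the bandpass in. That removes the excitation, so any tilt that survives on your forearm is lamp light. If the tilt disappears, suspect fluorescence from the filter or optics if the PTFE showed it, or a changed skin background from the new excitation band if it didn't.

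For a leak, add 2 to 3 mm of BG39 glass to the excitation path, or use a bandpass specified to OD 5 or better across your whole detection range. Put a heat filter first, keep the beam roughly perpendicular to the bandpass, and cover any gaps around the mount. Check the passband too, since a filter centred at 450 or 470 nm excites porphyrins much less efficiently than 405 nm.

Once the hardware is clean, record a new autofluorescence reference from clear forearm. For data you've already taken, refit with the free slope. If the residuals still show structure, add the clear-skin spectrum under this lamp as a fit component, or fit roughly 610 to 655 nm with a sloping baseline. Temporarily allow negative amplitudes, as clear skin should then scatter near zero. Treat rescued faint values cautiously, judging each against its fit uncertainty, and don't compare amplitudes with last year's without a common standard.

I'd order another 405 nm LED anyway, because a halogen gives so little violet that faint spots may stay noisy even with perfect blocking.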